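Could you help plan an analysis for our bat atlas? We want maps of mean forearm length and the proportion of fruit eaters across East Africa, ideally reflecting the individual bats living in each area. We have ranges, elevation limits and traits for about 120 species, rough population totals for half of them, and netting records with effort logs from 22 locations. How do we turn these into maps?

Most people would first weight each bat by its population divided by its range area. I would start with one vote per species. Those densities miss local variation and can hand a cell to a locally rare bat, while dropping abundance adds little bias unless it tracks the trait.

1. Clip all the seasonal ranges to their elevation limits and overlay an equal-area grid. Include the bats lacking totals.
2. Average forearm length across each cell's species, taking logs if it is skewed. Divide fruit-eating species by all species for the proportion.
3. Within netting sites, test log abundance against length and diet. A strong association warns that equal votes will underrepresent common bats.
4. Reserve well-separated sites and compute means weighted by captures per unit effort. Regress map values on these, recording slope and R².
5. Repeat with density weights, using the same species in both versions, and keep them only for metrics they improve.

Support for this default comes from birds, so validation is essential. Remember also that nets miss many high-flying bats.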